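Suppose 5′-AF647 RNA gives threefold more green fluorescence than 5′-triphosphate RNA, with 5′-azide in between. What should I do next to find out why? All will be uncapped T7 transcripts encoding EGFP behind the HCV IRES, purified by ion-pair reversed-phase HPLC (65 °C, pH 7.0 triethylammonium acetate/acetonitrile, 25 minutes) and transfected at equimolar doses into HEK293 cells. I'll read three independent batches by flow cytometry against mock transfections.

If I ended up explaining this wrongly, what would the mock wells and repeat batches have missed? My first thought is purification. The hydrophobic label shifts retention, so the AF647 fraction could contain less double-stranded or truncated RNA than the others. But all three receive HPLC that removes much of this material, and the azide RNA, with little retention shift, also beats the triphosphate. A threefold purity effect seems unlikely. Heating to 65 °C unfolds the IRES, but brief exposure at neutral pH should cause little cleavage, and all three share the refolding step.

I also wonder whether equal doses mean equal delivery. One dye on well over a thousand nucleotides should barely change lipid packaging, and its far-red emission will not supply the green signal. I would therefore treat the increase as real.

That leaves the biology of the 5′ end. A triphosphate can be converted to a monophosphate, admitting XRN1, whereas an azide end should resist that route and a bulky dye could protect further. Triphosphate can also activate RIG-I and suppress translation, but this response is usually modest in HEK293 cells and does not readily explain dye beating azide.

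My leading explanation is longer RNA survival, so I would next measure intact RNA and EGFP at roughly 2, 4, 8 and 24 hours. I would use northern blotting or long-amplicon RT-qPCR, ideally after electroporation so that endosome-trapped RNA does not mask decay, and measure IFIT1 and IFNB1 transcripts alongside. I expect similar starting amounts, with the AF647 RNA lasting longest. Equal decay would redirect me to translation efficiency, tested by polysome profiling.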